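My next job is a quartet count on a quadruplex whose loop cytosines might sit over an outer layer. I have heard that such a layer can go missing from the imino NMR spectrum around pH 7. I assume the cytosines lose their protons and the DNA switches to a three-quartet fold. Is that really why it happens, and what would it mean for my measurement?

My assumption doesn't fit. In the known case, a bromoguanine-substituted DNA, the signal vanishes while conformer proportions hold steady. Exchange between protonated and neutral C•C pairs is the likely reason, though brief quartet opening could also explain it. Acid restores the signal either way.

So I'll step my folded sample from pH 7 to 4 without reannealing. No change means keeping the neutral count, and signs of refolding mean setting the acidic count aside. If the unchanged fold gains NOE-confirmed quartet iminos, I'll divide their fullest total area, old and new together, by four one-proton areas.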